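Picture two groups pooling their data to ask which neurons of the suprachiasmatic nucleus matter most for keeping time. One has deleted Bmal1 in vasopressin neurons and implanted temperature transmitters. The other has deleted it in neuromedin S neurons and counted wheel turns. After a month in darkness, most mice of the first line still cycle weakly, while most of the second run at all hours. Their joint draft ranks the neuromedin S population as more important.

Whether a weakened rhythm persists can depend on what you record and when you score it. Give the vasopressin knockouts wheels and you might expect a sharper rhythm, yet most lose their running rhythm after about 10–20 days in darkness. Follow temperature or home-cage movement in the neuromedin S knockouts, and they resemble the vasopressin line. The ranking could therefore come entirely from the equipment.

So put both lines through the same assay for four weeks of darkness. For every animal, compute one chi-square periodogram over the first ten days and another over the last ten, because a single test of the month can pass on early cycles alone. Compare the fractions rhythmic, window by window, and find the breakdown on the actograms. Make sure that controls pass and mutants run enough to score.

Laboratories do not all agree here, so check your own animals by recording temperature with and without wheels. If only running fails, suspect that output. If everything fails only in wheel cages, suspect wheel access. If both groups fail, suspect time in darkness.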